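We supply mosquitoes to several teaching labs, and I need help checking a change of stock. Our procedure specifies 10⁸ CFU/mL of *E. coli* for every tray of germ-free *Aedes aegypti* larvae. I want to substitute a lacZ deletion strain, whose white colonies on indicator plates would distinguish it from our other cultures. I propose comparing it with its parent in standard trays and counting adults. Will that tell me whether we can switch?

The usual test is a comparison at one heavy dose, and its weakness is that it can miss a metabolic defect. Mutants in fatty acid degradation, for instance, keep pace with their parent at 10⁸ CFU/mL while producing fewer adults from a light inoculum. That matters when someone wants to conclude that larvae have no need of a bacterial pathway. You want to know whether a strain works in trays that always receive 10⁸, so your proposed test answers the question and needs no lower dose.

Decide first how much yield you could afford to lose. Divide each hatch at random among replicate trays of the two strains, give them identical food, and include uninoculated trays as a sterility check. Plate both inocula to confirm that they meet the specification. Count adults over your normal production cycle, and repeat with fresh cultures and eggs. Estimate the difference in yield and its confidence interval, treating trays as the replicates and allowing for batch.

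If that interval excludes an unaffordable loss, switch stocks and record the strain as suitable for this procedure.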